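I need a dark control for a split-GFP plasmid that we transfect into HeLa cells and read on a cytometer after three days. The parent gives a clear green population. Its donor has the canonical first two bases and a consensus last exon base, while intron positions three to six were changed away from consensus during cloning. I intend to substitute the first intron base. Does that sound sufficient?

Yes, go ahead with that substitution. Single donor mutants tend to stay fluorescent in transfected reporters when both flanks match consensus, probably because those flanks sustain U1 pairing. Your intron positions three to six are already altered, so that support is missing, and one donor change should turn the reporter off. Transfect the mutant and parent side by side with a transfection marker, and apply the same GFP gate. Once you have confirmed that the mutant matches cells given the marker alone, use it as your dark control.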